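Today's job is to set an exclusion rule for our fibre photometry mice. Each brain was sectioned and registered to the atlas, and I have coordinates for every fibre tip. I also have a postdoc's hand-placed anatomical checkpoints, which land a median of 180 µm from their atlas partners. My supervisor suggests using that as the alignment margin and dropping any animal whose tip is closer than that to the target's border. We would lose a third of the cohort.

Those checkpoints were placed by hand, and nobody has measured how well the postdoc finds them. Her error could be several times the alignment error, in which case we would discard animals because the landmarks are hard to recognise. Asking her to redo them would only tell me whether she agrees with herself.

Before excluding anything, I need an artificial brain. I will section the atlas obliquely at our spacing, jitter and deform the slices like ours, change their contrast and store the true mapping G. Our usual registration, angle search included, supplies T. Working blind on the unaligned slices, she supplies a mark h for each atlas point a, whose true location is s.

I will show my supervisor three distributions: annotator |G(h) − a|, algorithm |T(s) − G(s)| and combined |T(h) − a|. If the first sits near 180 µm, the proposed margin probably reflects her limit. If it is far smaller, I will search the overlays for bad fits or ambiguous anatomy. I cannot get a margin by subtraction, because the conditions differ, and the simulated algorithm error is only an optimistic guide to one.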